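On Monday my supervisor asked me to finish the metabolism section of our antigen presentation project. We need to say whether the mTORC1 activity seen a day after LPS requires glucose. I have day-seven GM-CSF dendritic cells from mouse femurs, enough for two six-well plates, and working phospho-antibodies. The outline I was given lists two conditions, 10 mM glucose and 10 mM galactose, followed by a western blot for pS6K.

What would an unchanged band mean in that outline? It would tell me very little. Galactose stops these cells making nitric oxide, which frees their respiration. With ATP still coming in, AMPK has no reason to restrain mTORC1, and I could wrongly call the pathway independent of glucose.

So I have to take glucose away and put no sugar back. My six wells per plate will be 10, 2 and 0 mM glucose, 10 mM galactose, both sugars together, and glucose with 20 nM rapamycin. The mixed well checks for direct galactose effects, and rapamycin shows me what "off" looks like.

Early activation needs glycolysis, so all wells get eight hours of LPS in normal medium first. Then I will wash, change to test media with dialysed serum, and lyse twenty hours later, after counting live cells.

I am looking for pS6K and pS6 falling as pACC rises in low glucose. I will probe HIF1α too, but it disappears in galactose even with mTORC1 running, so it cannot settle this. I will have to find the mTORC1 threshold myself.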